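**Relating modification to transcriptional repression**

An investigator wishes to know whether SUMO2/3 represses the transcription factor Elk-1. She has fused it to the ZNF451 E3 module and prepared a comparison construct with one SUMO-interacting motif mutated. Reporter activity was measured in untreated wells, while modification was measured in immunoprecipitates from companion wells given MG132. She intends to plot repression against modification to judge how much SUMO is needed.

Both measurements should come from cells without MG132. Proteasome inhibition can lower module-driven modification, probably by depleting free SUMO2/3, so her plot could understate how much modification repression requires. She should repeat the pulldowns untreated and plot repression against the ratio of SUMO2/3 to tag signal. Her inactive reference needs both motifs mutated, since a single mutant can still modify and repress its target. Because the inhibitor's effect is inconsistent between laboratories, she should also measure that ratio in matched treated and untreated wells.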